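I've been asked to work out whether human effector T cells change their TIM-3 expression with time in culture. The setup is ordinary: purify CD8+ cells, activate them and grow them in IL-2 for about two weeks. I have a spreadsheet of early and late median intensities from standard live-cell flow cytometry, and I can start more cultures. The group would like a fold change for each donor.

These numbers arise when antibody meets an intact membrane and labels whatever faces outward. Each therefore reflects both how much TIM-3 a cell has and where it keeps it. Since older effectors may keep most of theirs inside, my spreadsheet could point down while the amount per cell goes up.

That means I owe the group two fold changes. I'll split each new harvest, stain both halves with saturating anti-TIM-3 in the cold, then wash, fix, permeabilize and block them alike. Restaining one half with the same conjugate gives total signal, while leaving its partner in buffer gives surface signal. After removing matched background from each median, I'll calculate late/early for each readout within each donor. A shrinking surface/total ratio would hint at relocation, although fixation affects binding too much for me to call it a true fraction.

I also need a fixable dead-cell dye and TIM-3-negative cells for titrating the second stain. Support for this behavior is narrow, so I'll test my flow totals against whole-cell immunoblots before trusting them.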